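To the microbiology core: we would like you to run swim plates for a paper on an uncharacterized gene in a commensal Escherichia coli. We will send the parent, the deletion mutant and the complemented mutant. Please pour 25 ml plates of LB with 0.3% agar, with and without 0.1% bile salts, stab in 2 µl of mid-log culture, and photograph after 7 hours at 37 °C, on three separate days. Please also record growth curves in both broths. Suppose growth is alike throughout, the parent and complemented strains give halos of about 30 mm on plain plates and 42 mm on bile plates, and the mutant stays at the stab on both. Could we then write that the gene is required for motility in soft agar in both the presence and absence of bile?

A halo depends on growth, swimming and chemotaxis, so I first ask whether the mutant could stay at the stab for a reason that makes the sentence misleading. Poor growth or bile sensitivity would do it, but growth is stipulated to be alike in both broths. Broth is not agar, yet a subtle difference between them would hardly explain no spreading against a 30 mm halo. A secondary mutation or a polar effect is another candidate, especially since flagellar expression varies readily in E. coli, but complementation restores the parental halo in both media.

Then I consider the bile concentration. Much more could inhibit growth or damage membranes, and much less would make the second condition a mere repeat of the first. At 0.1%, growth is unaffected and the control halos widen from 30 to 42 mm, so the plates are meaningfully different and clearly permit spreading. Whether bile acts on the cells or on the physical properties of the medium does not matter to this claim. A mutant that never spreads cannot tell me whether the gene mediates that enhancement, but the sentence does not say that it does.

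Could the agar or timing create the result? Stiffer agar would stop every strain, and much softer agar would let even nonmotile cells drift. At 0.3%, the controls move and the mutant stays put. A very early photograph would miss slow swimmers, while a very late one would let controls fill the plate and suppressors emerge. At seven hours the halos are large and still well within a standard dish, so the comparison is informative.

Finally, I wonder whether the mutant might still swim in liquid, as some chemotaxis mutants do. It might, but the words “in soft agar” already confine the claim to what was measured, without asserting a defect in flagellar assembly or rotation.

If those results hold on all three days, I am highly confident in the wording. Yes, you could write that the gene is required for motility in soft agar in both the presence and absence of bile.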